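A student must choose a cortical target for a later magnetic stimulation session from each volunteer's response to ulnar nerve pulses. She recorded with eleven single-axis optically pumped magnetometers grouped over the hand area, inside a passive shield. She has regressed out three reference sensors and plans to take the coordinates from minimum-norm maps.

**What produces these recordings?** Cortical fields add to nearly uniform interference, which can survive regression and displace her targets.

**What should she add?** She should try first-order homogeneous field correction, multiplying data and lead field by I − N pinv(N), where N's rows are the sensors' unit orientations. She then whitens at rank eight.

**Would halved sensor amplitudes mean failure?** No, because noise may shrink further. She should compare |peak mean − baseline mean| / baseline standard deviation with and without correction, keeping it if this ratio improves across volunteers and targets remain anatomically plausible.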